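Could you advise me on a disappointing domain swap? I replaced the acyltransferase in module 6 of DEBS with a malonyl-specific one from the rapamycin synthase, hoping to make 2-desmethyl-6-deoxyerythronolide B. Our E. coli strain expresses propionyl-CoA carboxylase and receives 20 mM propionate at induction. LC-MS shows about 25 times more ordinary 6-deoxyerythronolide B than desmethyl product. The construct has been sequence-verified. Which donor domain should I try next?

Keep this domain for now. Propionate feeding boosts methylmalonyl-CoA while native malonyl-CoA stays scarce, so even a malonyl-specific domain can make mostly methyl product.

Add Rhizobium trifolii matC and matB, which import malonate and convert it to malonyl-CoA. At induction, feed 20 mM neutralized sodium malonate alongside your propionate. Compare hosts with and without matBC, each with and without malonate, and check that the desmethyl titre itself rises. The ratio can shift over a hundredfold, so judge the domain from the supplemented cultures. If little changes, confirm that malonyl-CoA rose before changing donors.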